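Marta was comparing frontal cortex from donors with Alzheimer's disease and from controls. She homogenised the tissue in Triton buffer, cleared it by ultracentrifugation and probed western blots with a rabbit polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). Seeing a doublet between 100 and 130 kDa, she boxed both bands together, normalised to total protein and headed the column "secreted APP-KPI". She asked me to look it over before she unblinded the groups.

The doublet resembles sAPPα and sAPPβ, but in cortex anti-KPI can detect a band near 100 kDa that neither cleavage-specific antibody recognises. It may be immature APP or APLP2, and including it could hide or create a group difference. The evidence comes from one antiserum and a few extracts, so Marta should check her own material.

She should run pooled extract on a 7.5% gel and co-probe with anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels, with anti-sAPPβ in parallel lanes. The band to measure overlaps the upper sAPPα band, since the lower sAPPα band comes from APP695, which lacks KPI. A tight, fixed-size box should end at the intensity minimum above the 100 kDa band, which she should record separately as unidentified.

Her heading must also change to "APP-KPI immunoreactivity". Triton extracts retain full-length APP after ultracentrifugation, and it can migrate with the secreted forms. To claim a change in secreted APP-KPI, she needs the upper band detected by each cleavage-specific antibody.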